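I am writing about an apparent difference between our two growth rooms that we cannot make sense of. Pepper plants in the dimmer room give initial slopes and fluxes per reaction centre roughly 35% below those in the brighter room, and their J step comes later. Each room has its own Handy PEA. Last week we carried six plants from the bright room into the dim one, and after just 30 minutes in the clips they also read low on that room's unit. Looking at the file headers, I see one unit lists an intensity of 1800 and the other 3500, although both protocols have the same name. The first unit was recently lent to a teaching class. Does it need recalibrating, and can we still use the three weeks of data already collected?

The unit almost certainly just needs its setting restored. The class probably changed the pulse to 1800 µmol photons/m²/s and saved it under the same protocol name. A weaker pulse closes reaction centres more slowly, which lowers the initial slope, delays J and reduces the calculated fluxes per centre. Your transferred plants support this, because 30 minutes is too short for them to acclimate to a new room.

Set both units to 3500 and check that pulse length, gain and the Fo setting also match. Then measure about ten leaves with both units on neighbouring spots, each dark adapted for 30 minutes. Means within about 5% are reassuring. If a clear gap remains, clean the sensor windows, inspect the clips and check that all three LEDs light. Only if it persists would I ask Hansatech about recalibration.

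Much of your data is still usable. First check every file header to find when the setting changed. Comparisons made on one unit at one intensity remain valid, so you can analyse treatments against their own room's controls. Fv/Fm is probably comparable across rooms too, since it is fairly insensitive to intensity provided the weaker pulse reached a true maximum.

However, you cannot directly compare initial slopes, VJ, fluxes per centre or performance indices between the two settings. Multiplying by 3500/1800 will not fix them, because values read at fixed times do not scale proportionally with light. If that comparison matters, measure 15 to 20 leaves from the dim room at both intensities on that room's unit, dark adapting before each pulse, and fit a conversion for each parameter. Use it only where the fit is tight, and report those values as corrected estimates.

For the cleanest answer, remeasure both rooms with one unit at the same time of day, as a real acclimation difference may be hidden under the artefact. From now on, check the header of the first trace whenever a unit comes back from loan.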